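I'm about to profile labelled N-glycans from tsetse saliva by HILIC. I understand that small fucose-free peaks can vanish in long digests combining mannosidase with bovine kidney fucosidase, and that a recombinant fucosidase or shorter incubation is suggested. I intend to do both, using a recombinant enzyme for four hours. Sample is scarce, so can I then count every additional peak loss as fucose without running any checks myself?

No. Those changes are the first things to try, but you have to show that they work in your hands. They target the probable cause, trace β-N-acetylglucosaminidase in the kidney preparation, and might not help if the peaks move through more complete mannose trimming. Four hours could also leave real fucose uncleaved.

Start with standards, which cost you no saliva. Incubate a fucose-free, GlcNAc-terminated standard with and without the new fucosidase, using your intended buffer, dose and time. A 203 Da decrease exposes glucosaminidase activity. Under the same conditions, confirm that a fucosylated standard loses its 146 Da fucose.

Then spend a little sample on the assignments. Treat one portion with Streptococcus pneumoniae β-N-acetylglucosaminidase by itself (10 μL, 50 mM sodium acetate, 37°C, 16 hours). Peaks lost relative to an undigested control have terminal GlcNAc. Take mass spectra of undigested material too, as those glycans may also be fucosylated.

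Adopt the new digest once both standards behave correctly, and count the peaks with fucose in their compositions.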